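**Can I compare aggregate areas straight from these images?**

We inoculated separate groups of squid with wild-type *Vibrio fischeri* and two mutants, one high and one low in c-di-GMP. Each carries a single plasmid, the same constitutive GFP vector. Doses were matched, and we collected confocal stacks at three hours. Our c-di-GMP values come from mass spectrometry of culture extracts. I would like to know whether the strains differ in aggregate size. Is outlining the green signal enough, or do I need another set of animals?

**Best answer:** Yes, outline the green signal in the animals you have.

Extra groups are needed when the bacteria carry a biosensor whose expression increases with c-di-GMP. The high strain then makes the most reporter, and its aggregation in the host can be disturbed even though cultures look fine. In that case, you would take sizes from separate animals given plainly labeled bacteria and believe the sensor only where morphology agreed.

Your only plasmid is constitutive GFP, and you measured the nucleotide chemically. No reporter is being driven harder by c-di-GMP, so your images are already the right kind for measuring size.

1. Hide the strain names on the files, and define the same anatomical region for every animal.
2. Choose one projection method, background correction, threshold rule and minimum object size. Check the outlines against a few raw stacks, then apply those settings throughout.
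3. Record each aggregate's area in square micrometers, along with the count and total area per animal. Add compactness if packing interests you.
4. Keep animals without aggregates as zeros for count and total area. Exclude an animal only for a technical reason, such as an obscured field.
5. Treat the squid as the replicate, since aggregates within one animal are not independent. A Kruskal–Wallis test with corrected pairwise comparisons is reasonable for skewed totals. If you used several clutches, use a model or permutation test that accounts for clutch.
6. Plot every animal and give effect sizes with confidence intervals. Aggregate size varies widely, so an inconclusive test does not establish that two strains are alike.

When you write it up, describe the mass spectrometry values as levels in culture, because that is where you measured them. The area comparison can go ahead as you intended.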